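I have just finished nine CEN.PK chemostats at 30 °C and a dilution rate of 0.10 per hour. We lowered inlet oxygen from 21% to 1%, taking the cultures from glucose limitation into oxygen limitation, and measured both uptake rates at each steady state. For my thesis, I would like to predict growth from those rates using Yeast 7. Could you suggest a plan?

Enter your uptakes as fixed negative fluxes on r_1714 (glucose) and r_1992 (oxygen), then give r_1117 bounds of (0, 0) for all nine cultures. The uptakes alone are insufficient because this unsupported mitochondrial aspartate transporter permits a loop that exaggerates growth at high glucose-to-oxygen ratios.

Maximize growth with it open and shut, and plot the errors against that ratio. Expect improvement mainly at low oxygen. Should those cultures still be overpredicted, minimize summed absolute flux at optimal growth and inspect the remaining loops for unsupported reactions. Tune ATP maintenance only afterward, since it cannot repair the network.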